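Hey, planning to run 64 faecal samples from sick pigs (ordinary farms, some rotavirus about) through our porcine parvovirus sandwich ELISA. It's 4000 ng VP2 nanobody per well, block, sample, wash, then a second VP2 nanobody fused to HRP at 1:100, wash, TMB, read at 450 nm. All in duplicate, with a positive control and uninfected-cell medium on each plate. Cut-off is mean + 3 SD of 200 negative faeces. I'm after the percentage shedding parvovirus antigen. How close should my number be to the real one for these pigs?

It should be close, probably within a few pigs of the number shedding detectable antigen. Each sample is worth about 1.6 percentage points.

I did wonder about the rotavirus, but a false signal would need it to be held by the capture nanobody and also recognised by the HRP nanobody. Its capsid proteins are unrelated to parvovirus VP2, so that is very unlikely, and the same goes for the usual enteric coronaviruses.

Your cut-off comes from 200 negative faeces, so it already allows for ordinary faecal background. Mean + 3 SD would pass about 0.1% of negatives if the readings were normally distributed, and perhaps 1–2% with a skewed tail. That means roughly zero or one false positive among your 64. Very light shedders may fall below the cut-off, as with any antigen ELISA.

Go ahead as planned, check that each plate's controls behave, and repeat any duplicates that straddle the cut-off. Report the positives out of 64 as the percentage of these pigs with detectable faecal parvovirus antigen.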